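Can tight replicates all be wrong? I have been reading about blocking a membrane transporter by modifying a site that faces into the cell. Even abundant reagent inhibits only partly until enough detergent opens the membrane, so the modification's effect is consistently underestimated. Repetition cannot expose an obstacle that every sample shares.

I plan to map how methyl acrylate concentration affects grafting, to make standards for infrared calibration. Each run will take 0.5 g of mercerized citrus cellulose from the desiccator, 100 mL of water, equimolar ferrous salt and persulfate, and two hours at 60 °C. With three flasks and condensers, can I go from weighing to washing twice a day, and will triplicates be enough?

Here too, every sample requires something in solution to get inside a closed structure. In place of a membrane I have dried fiber, probably with collapsed pores, and my timetable gives it almost no time in water. I would expect triplicates of a few percent even where over 80% is attainable. I would lose my calibration range and might decide that monomer concentration hardly matters.

Detergent is no guide to the remedy, since there is no lipid to disrupt. This cellulose needs a day of reswelling, and the schedule has to begin there. Time spent degassing buys nothing under a condenser, and the iron can stay equimolar.

Triplicates are a reasonable start, but three flasks will not support six runs a day. I will borrow more and start every portion the day before, stirring it slowly in its own 100 mL for 24 hours at room temperature, then grafting in that water.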